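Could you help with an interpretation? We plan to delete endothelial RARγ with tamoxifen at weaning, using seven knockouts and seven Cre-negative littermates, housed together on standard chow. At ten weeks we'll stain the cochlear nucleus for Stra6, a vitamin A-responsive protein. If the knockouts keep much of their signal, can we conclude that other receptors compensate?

Your mice meet the stimulus long before they lose its receptor, and living tissue can carry earlier conditions into a later test. Some cancer cells, after days in low serum, barely form colonies even with full serum restored, for unknown reasons.

Your earlier condition is chow, whose vitamin A induces Stra6 before deletion. Expect only moderate loss even seven weeks later, probably because existing protein persists. You could therefore credit other receptors with expression that RARγ itself started.

To test dependence, delete first and induce afterwards. Put dams on vitamin A-free food from embryonic day 14, and wean pups onto it, monitoring their health. At four weeks, give both genotypes 2 mg tamoxifen intraperitoneally daily for three days. At five, supply 14,000 IU/kg vitamin A, which restores control expression, and collect at six. Knockouts should show very little induction. If some remains relative to mice kept depleted, verify deletion before invoking other receptors.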